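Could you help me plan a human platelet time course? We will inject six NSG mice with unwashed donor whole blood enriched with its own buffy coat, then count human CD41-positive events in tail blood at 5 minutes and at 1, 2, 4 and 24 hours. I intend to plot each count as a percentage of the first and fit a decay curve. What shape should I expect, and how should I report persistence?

Measure the platelets against what you injected, and expect your planned plot to climb above 100% before it falls. Human cells are already partly sequestered by 5 minutes. With unwashed, leukocyte-rich blood, some apparently return over the next few hours, so your first count sits in a trough. The dip will be over before your plot starts, and a decay fit would confuse return with slow clearance.

Add about 20 µl of washed fluorescent mouse red cells to each dose, having confirmed that the red cells themselves fluoresce. Measure the ratio of human platelets to this tracer in the mixture and in every bleed, using settings that capture both cell types. Then calculate:

Recovery = ratio in blood ÷ ratio injected.

Report recovery beside the raw and normalized counts, and match doses and body weights. A rise while the tracer holds steady points to returning platelets rather than sampling error.

The evidence is limited and the height of the rise varies, so first locate your own trough with closely spaced pilot bleeds starting at 1 minute.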